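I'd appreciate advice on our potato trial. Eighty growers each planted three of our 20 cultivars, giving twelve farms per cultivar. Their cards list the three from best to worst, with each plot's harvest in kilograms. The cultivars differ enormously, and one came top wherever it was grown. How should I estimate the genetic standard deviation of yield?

Your data arise from growers weighing plots, so each card records how far apart the cultivars were. With ranks alone, few replicates and a genetic standard deviation around twice the residual or more, consistent winners and losers would get huge variances and little weight, shrinking the estimated spread. Your kilograms give even the unbeaten cultivar an ordinary standard error. Go ahead with the usual model, yield = mean + farm + cultivar + error, fitted by REML with cultivar random. Check the residuals and report the square root of the cultivar variance.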